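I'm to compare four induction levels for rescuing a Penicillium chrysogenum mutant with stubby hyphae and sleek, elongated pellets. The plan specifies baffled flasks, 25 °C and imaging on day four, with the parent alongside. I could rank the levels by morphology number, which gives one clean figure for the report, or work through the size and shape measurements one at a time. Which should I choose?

The clean figure comes from compressing several responses, and if they run counter to each other I'll see only what is left over. Reaction time researchers face something like this. A switch of sequence slows people, adaptation speeds them up again, and averaging across both probably makes the disruption look too mild.

For me, the gain would be roundness and the offset would be lost solidity. Aspergillus niger pellets can regain normal hyphae in clumps, turning ragged as they round out, so morphology number stays put through real rescue. I don't know that Penicillium does this, but if so I would undervalue the partly rescued cultures.

I'll take the measurements individually. Aspect ratio and solidity falling in proportion would reveal the cancellation. My ranking will use diameter, aspect ratio and percentage of growth in pellets, each against the parent at the same induction level. A drop in solidity won't count as a setback until I've examined the margins and ruled out healthy outgrowth or bad segmentation.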